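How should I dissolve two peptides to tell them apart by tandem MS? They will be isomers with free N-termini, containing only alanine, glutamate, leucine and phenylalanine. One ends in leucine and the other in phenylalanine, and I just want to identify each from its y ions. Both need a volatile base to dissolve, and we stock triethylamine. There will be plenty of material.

Best answer: Most people would worry about deamidation at high pH, but you have no asparagine or glutamine.

A subtler issue is that a solvent additive can react with the thing being identified, producing a misleading relative. Protein labellers meet something similar when a dye intended for cysteine ends up on amines after a long incubation. Triethylamine can bring acetaldehyde, which adds 26 Da to N-termini, and for a purity measurement you would first trap it with a primary amine.

That adduct may well form here. To mislead you, though, it would have to change the fragments you are reading. The y ions contain the other end of the chain, and you have no lysine, so their masses stay put. Dissolve each peptide in ordinary dilute triethylamine, fragment the expected precursor, and read the last residue from the y series.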